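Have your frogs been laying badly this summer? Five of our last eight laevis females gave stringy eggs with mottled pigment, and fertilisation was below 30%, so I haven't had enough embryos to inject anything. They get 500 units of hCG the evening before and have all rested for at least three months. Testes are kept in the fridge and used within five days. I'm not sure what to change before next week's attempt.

Summer slumps are common in laevis, and stringy, mottled eggs point to the females rather than the testes. Your hCG dose and rest period are reasonable. For next week, I'd use females from a different tank or cohort, prime with 50 units of PMSG three to five days ahead, and hold them at 16 to 18°C after the usual hCG.

I'd check these causes in order:

- Warm water is likeliest. Log tank and overnight room temperatures, aiming for about 18°C. Heat-damaged oocytes can take a couple of months to replace.
- Water quality or feeding may have slipped. Check ammonia, nitrite, pH and conductivity, and feed up any thin animals. Failures clustered in one tank suggest husbandry.
- Some females may be old or habitually poor layers. Check their records, retire repeat offenders and favour those that laid well within the last six months.

Induce three or four, squeeze gently into dry dishes and fertilise immediately, keeping clutches separate. Test a small batch from each and commit to whichever shows good rotation after about 30 minutes. Use a fresh testis, comparing it with a stored one on the same eggs to see whether sperm is contributing.

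If they all lay badly again, borrow embryos or proven females from a neighbouring lab, since newly shipped frogs need several weeks to settle.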